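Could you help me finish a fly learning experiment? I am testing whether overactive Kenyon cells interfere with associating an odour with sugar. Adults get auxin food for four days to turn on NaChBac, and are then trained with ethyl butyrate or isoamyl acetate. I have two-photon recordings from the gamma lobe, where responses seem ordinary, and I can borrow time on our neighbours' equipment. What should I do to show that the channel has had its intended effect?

Kenyon cell axons and dendrites can give normal calcium responses after four days of NaChBac even when spiking has nearly vanished. The likely, though unproven, reason is that long depolarisations open calcium channels and local compensation amplifies the entry. Your supposedly overactive cells may therefore be almost silent, so borrow a patch rig.

**Match the behavioural schedule.** Feed 10 mM auxin for four days to both experimental flies and controls without the channel. Make somatic whole-cell recordings in living flies, aiming for about ten cells each.

**Measure firing against current.** This is the decisive experiment. In current clamp, start near −60 mV and apply one-second pulses, rising by 10 pA from −40 to +100 pA. Shift the range if controls do not fire reliably. Count only fast, narrow spikes, confirming these small events by eye. Log plateaus lasting over 100 ms separately. Compare the curves, peak rates and input resistances.

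**Show that NaChBac conducts.** In voltage clamp, step from −100 mV to levels as high as +30 mV. Run a 50 ms moving median, subtract the current during the last 100 ms, and find the inward peak during the first 100 ms. Expect roughly 200–300 pA, with very little in controls. Recordings under 0.8 GΩ can mask this current, so report the analysis both including and excluding them.

**Image the cell bodies.** This provides corroboration and is your fallback if patching fails. Average odour-evoked ΔF/F over all somata, since selecting responders discards the silenced cells.

**Interpret behaviour last.** More spikes for a given current confirms your intention. Fewer means suppression, however large the plateaus or healthy the lobe signal, and similar input resistance makes leak an unlikely explanation. In that event, do not blame poor learning on overactivity. Cutting induction to two days will not rescue firing, and excitation at weaker expression remains a model prediction. Pick another manipulation and put it through these same tests.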